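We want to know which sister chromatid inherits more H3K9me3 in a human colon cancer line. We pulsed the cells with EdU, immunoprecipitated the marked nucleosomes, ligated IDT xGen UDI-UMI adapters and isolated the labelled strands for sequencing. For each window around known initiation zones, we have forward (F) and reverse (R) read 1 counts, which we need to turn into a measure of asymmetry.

Each captured molecule is a new forward or new reverse strand, so asymmetry is (new forward − new reverse)/total. Generic adapter geometry equates new forward with F. However, xGen UDI-UMI libraries reportedly read out the nascent strand's complement, making new forward equal to R and new reverse equal to F. Substitution gives **(R − F)/(R + F)**, the usual score multiplied by −1. Omitting this swaps leading and lagging.

The inversion rests on a methods note, so confirm it by processing a control of known bias with identical adapters and code.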